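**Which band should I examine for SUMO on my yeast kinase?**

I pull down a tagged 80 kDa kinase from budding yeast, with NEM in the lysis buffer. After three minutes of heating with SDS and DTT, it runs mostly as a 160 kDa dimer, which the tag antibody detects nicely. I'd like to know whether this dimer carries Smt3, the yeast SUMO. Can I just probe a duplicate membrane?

**Best answer:** Most people would probe the dimer band, but that can miss SUMO that is really there. Oligomers tough enough to survive SDS can keep certain epitopes buried on the blot, and seeing your tag says nothing about access to Smt3.

Turn the dimer into monomers first. Save some beads for your normal preparation, and give equal amounts a long incubation in 2× SDS loading buffer containing 4% SDS and 200 mM DTT. There is no established timing, so sample at 5, 15, 30 and 60 minutes at 95°C, going cooler and longer if the protein degrades or aggregates. On a tag blot, pick the first point where hardly any dimer remains and the monomer has clearly gained.

Now probe that sample and your normal one for both tag and Smt3. A new shared band around 95–100 kDa suggests a released subunit with one SUMO, which you can verify with the SUMO protease Ulp1. Don't trust a blank without successful dissociation and a working positive control. How common this masking is remains unknown, so let the neighboring lanes show whether it affects your kinase.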